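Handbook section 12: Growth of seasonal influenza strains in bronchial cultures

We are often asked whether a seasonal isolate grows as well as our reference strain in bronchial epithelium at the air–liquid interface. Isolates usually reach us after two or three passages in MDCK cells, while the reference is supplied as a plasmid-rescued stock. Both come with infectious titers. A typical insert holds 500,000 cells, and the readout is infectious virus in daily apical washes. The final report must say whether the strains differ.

1. **Assign both strains to MOIs of 0.001, 0.01 and 0.1.** Passaged stocks may contain defective interfering particles, which go uncounted in titrations, compete with intact virus and can trigger interferon. Even at the customary 0.01, they can make a healthy strain look unfit.

2. **Record 0.001 as the primary comparison before starting.** At this dose, the fewest infected cells also receive a defective particle from the inoculum.

3. **Use at least three inserts per condition, all from one batch.** This takes 18 inserts and keeps batch variation out of the comparison. If supplies are short, omit 0.01, since the extremes are the most informative.

4. **Count a spare insert and multiply by the MOI.** For 500,000 cells, add 500, 5,000 or 50,000 infectious units. A guessed count shifts every dose.

5. **Check that every lowest-dose insert becomes infected.** Small inocula can fail by chance. If any do, repeat at about 0.003 for both strains.

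6. **Test log titers for a strain-by-dose interaction.** This asks whether the gap depends on input. Include time, and treat insert as a random effect because it is sampled repeatedly.

7. **Overlay each strain's three curves.** Extra inoculum should produce an earlier peak, so a lower peak warns of interference.

8. **Interpret the pattern before the plateau.** A gap at all doses supports a strain difference. A deficit confined to higher doses, with flattened curves, is probably a stock artifact. A gap only at 0.001 may reflect a real difference in spread that larger inocula conceal.

9. **Verify suspected artifacts.** Compare genome-to-infectivity ratios or assay defective genomes, then repeat 0.001 and 0.1 with an independent stock of that strain. A deficit that vanishes probably came from the first preparation.

The evidence for 0.001 is thin, and the role of defective particles is inferred, so let each series confirm the dose. Single-cycle experiments require high MOIs and must rely on direct stock checks.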